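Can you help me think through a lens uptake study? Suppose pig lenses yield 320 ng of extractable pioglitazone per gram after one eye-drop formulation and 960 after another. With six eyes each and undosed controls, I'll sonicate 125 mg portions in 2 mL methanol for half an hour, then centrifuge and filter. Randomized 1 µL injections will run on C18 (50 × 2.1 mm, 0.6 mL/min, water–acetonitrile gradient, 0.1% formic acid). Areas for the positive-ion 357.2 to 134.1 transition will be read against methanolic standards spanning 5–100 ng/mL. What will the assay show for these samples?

Your 125 mg portions would contain 40 and 120 ng of extractable drug, giving about 20 and 60 ng/mL in 2 mL. Both sit comfortably within your standards.

The detector responds to ions reaching that transition, so coeluting lens material could change the response relative to clean methanol. However, each 1 µL injection carries the extract of only about 60 µg of tissue. Lens is mostly water and protein, and methanol precipitates the protein. Salts and polar metabolites elute ahead of pioglitazone, while most membrane lipids are retained longer. Any suppression should therefore be modest and similar in both groups. Erasing the difference would require losing two-thirds of the signal in the higher group alone, which is implausible with the same tissue and randomized injections. Spiking an undosed extract would document the actual bias.

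An endogenous compound could add signal only by sharing the retention time, precursor and fragment. That is unlikely, and your undosed lenses would reveal it. Tissue water also adds roughly 0.08 mL to the extract, but this lowers both concentrations by only about 4%.

You should see approximately 20 and 60 ng/mL, corresponding to close to 320 and 960 ng/g, with the threefold difference preserved and no quantifiable peak in the undosed controls.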